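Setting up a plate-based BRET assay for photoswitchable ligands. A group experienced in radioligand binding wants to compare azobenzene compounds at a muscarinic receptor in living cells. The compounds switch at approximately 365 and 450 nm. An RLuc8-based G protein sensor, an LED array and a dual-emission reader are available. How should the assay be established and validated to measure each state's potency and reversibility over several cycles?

I would measure potency with pre-illuminated compounds first, then test switching on cells. One complication is that RLuc8 emission near 480 nm overlaps azobenzene absorption, so the ligand can filter the signal and the sensor may itself switch some ligand. Another is that light near 440 nm can reversibly dim RLuc8 with coelenterazine-h and raise the BRET ratio, so your 450 nm pulses could mimic switching on cells.

- Characterise the compounds in assay buffer. Use UV-visible spectra to find the exposure needed to reach each photostationary state and the thermal half-life at assay temperature. Quantify isomer fractions by HPLC or NMR, since both states are mixtures.

- Establish the sensor. Use Gq for M1, M3 or M5 and Gi/o for M2 or M4. Start with 30,000 to 50,000 cells per well in white 96-well plates, HBSS with 20 mM HEPES, and 5 µM coelenterazine-h for a Venus acceptor. A GFP2 sensor needs coelenterazine 400a, which fades too quickly for long cycling runs. Confirm a carbachol response and atropine block.

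- Measure potency. Split one dilution series, illuminate at 365 or 450 nm, and add under red light alongside a dark-adapted series. Run about ten half-log concentrations in triplicate on at least three days, fitting pEC50 and maximum response relative to carbachol. For antagonists, use carbachol at EC80, followed by Schild analysis.

- Test reversibility. Choose the concentration where the curves differ most and alternate wavelengths for three to five cycles. Start with 10 to 30 second pulses at a measured 1 to 5 mW/cm², reducing to the lowest dose that reaches the photostationary state. Read with the LEDs off until the response plateaus. Report the amplitude retained per cycle.

- Control for light. Give vehicle, carbachol and receptor-free wells identical pulses at both wavelengths, with substrate present, to reveal donor suppression, bleaching, heating and substrate loss. Inspect both channels and exclude reads taken before these controls recover. Allow about two minutes initially, though these doses may need longer. Compound added to donor-only cells reveals filtering.

If the cis-rich response fades faster than thermal relaxation predicts, lower the luminescence to test for sensor-driven switching. Short-lived isomers need a top-up pulse before each read, so check that this pulse leaves the control ratios flat. If waiting after 450 nm is impractical, try 490 nm, provided the compound still switches adequately.

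Keep receptor expression modest, because receptor reserve can hide efficacy differences. The group's tritiated NMS competition assays can then show whether switching changes affinity, provided the cis state outlasts the incubation.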